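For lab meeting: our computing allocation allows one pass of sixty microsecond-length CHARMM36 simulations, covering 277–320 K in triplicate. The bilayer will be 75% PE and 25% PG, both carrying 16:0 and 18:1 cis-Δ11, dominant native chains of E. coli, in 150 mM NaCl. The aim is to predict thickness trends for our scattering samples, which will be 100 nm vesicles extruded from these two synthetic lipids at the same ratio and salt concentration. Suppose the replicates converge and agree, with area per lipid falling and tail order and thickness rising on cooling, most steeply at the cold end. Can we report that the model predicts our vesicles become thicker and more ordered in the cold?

I need to know whether anything separating the simulated bilayer from our vesicles could reverse the trend. The headgroups, chains, ratio and salt match. Living E. coli would remodel its chains in the cold, but synthetic vesicles cannot, so fixed composition is the right model. Curvature is modest for a membrane about 4 nm thick on a 50 nm radius, and should not change the sign of its temperature response.

Cooling could also change the phase. POPE melts near 298 K and POPG near 271 K, so by analogy I would guess that this Δ11 mixture begins to gel somewhere in the lower part of our range. A microsecond simulation can remain supercooled, and three replicates can agree because all three are trapped. The steepening at the cold end might reflect incipient ordering, but it cannot locate the real transition. At 277 K, I could therefore be comparing a fluid simulation with partly or wholly gelled vesicles.

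Would that overturn the sentence we want to report? Gel formation straightens the chains, reduces area per lipid and thickens the bilayer, all in the predicted direction. Strong chain tilt or interdigitation could offset the thickening, but neither is likely in a membrane dominated by small PE headgroups in ordinary saline. A missed transition would thus alter the size and abruptness of the change while preserving its sign. The same goes for modest force field errors in area or sodium binding. Scattering and simulation can define thickness differently, but that mainly shifts absolute values, which our statement does not give.

I see little risk in the claim as worded, since the remaining uncertainty concerns how much thickening occurs and at what temperature. We can go ahead with the runs and, given those results, report that the model predicts our vesicles become thicker and more ordered in the cold.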